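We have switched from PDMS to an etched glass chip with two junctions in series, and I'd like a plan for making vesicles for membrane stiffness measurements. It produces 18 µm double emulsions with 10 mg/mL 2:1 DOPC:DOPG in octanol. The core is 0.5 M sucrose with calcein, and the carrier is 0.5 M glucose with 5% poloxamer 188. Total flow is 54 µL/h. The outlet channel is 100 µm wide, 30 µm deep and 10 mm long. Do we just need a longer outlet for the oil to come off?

Find out whether the vesicles survive losing their oil before ordering new glass. Your mixture has no glycerol, and under that condition 5% poloxamer can rupture them during separation. A longer outlet would not prevent this. Some groups routinely get intact vesicles while others get almost none, and the cause is unresolved.

1. **Test a small collection.** Include a fluorescent lipid and count calcein-filled vesicles. Free oil, a bright background and few vesicles mean rupture. Lasting caps mean stalled separation.

2. **If they rupture, reduce the poloxamer.** Try 0.1% w/v in the carrier and 0.02% in the core. This is the main change, though it is a working point rather than a known optimum.

If separation stalls, continue below. These numbers come from one setup with salt-free solutions, so recheck retention as you go.

3. **Enrich the oil.** Use 25 mg/mL lipid and reverse your ratio to 2:1 DOPG:DOPC. At your present charge, you would need roughly 35 mg/mL.

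4. **Confine the droplets.** Aim for diameter divided by depth near 1.2, which means a 15 µm channel. Your ratio of 0.6 is probably too low.

5. **Slow them down.** Mean speed is total flow divided by cross-section, currently about 5 mm/s. A section 1 mm wide and 15 µm deep gives the desired 1 mm/s.

6. **Provide about 30 seconds.** That requires 30 mm of channel. Divide the distance at which the whole stream has converted by the speed, expecting about 10 seconds or less.

7. **Spin off stubborn pockets.** Use 2,000 × g for one minute, accepting a somewhat broader size distribution. Hard spins fragment vesicles, so increase lipid or charge first.

8. **Verify single bilayers.** Before measuring stiffness, confirm that α-hemolysin releases calcein while an untreated control retains it.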